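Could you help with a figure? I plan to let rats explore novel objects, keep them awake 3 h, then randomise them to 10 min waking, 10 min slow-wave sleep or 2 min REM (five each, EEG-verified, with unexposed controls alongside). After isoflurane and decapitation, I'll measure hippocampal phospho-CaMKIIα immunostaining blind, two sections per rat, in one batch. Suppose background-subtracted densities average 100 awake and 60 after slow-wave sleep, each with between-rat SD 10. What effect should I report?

Let's start with what immunostaining assumes. It was developed largely for stable antigens, where a few minutes between the living animal and preserved tissue hardly matter. Our antigen is a phosphate on CaMKIIα, which can turn over in seconds to minutes, so it lacks that stability. Handling can wake a sleeping rat, isoflurane alters neural activity, and decapitation causes ischaemia and calcium entry.

Could that manufacture our difference? Every group goes through the same procedure, so a shared proportional loss would cancel in the ratio, and brief arousal followed by common anaesthesia would more probably narrow the gap. To create it, collection would have to affect the groups very differently, for example through consistently slower processing of the sleepers. With prompt, matched induction and freezing or fixation, that seems unlikely, although we can't assume the exact living ratio survives.

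We also rely on staining density tracking the amount of antigen. One batch and background subtraction make the groups comparable, but they don't guarantee proportionality. That limits us to describing a percentage change in immunoreactivity, without undermining its direction.

Now we do the arithmetic, averaging the two sections so that each rat counts once. The difference is 40 units, and its standard error is 10 times the square root of 2/5, or 6.3. With eight degrees of freedom, the 95% interval is about 25 to 55 units.

So we report that hippocampal phospho-CaMKIIα immunoreactivity was 40% lower after slow-wave sleep than after waking (difference 40 units, 95% CI 25 to 55, five rats per group, Cohen's d of 4). We plot individual rats and give the collection timing in the legend. Any claim that the drop depends on novelty would come from comparing it with the corresponding difference in our unexposed controls.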